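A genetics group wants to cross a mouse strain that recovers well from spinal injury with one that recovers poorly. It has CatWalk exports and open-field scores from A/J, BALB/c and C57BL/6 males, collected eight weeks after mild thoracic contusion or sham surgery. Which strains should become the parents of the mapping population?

A quick ranking by loss of regularity index could label A/J resilient even if it recovers worst. To see why, write each observation as:

Injured score = strain baseline + injury effect + noise.

Subtracting same-strain shams removes the baseline, but it cannot make an unresponsive measure respond. Regularity counts steps that fall into normal sequences, and healthy A/J mice manage only about 50%. Their paw placement is unusual too, so both subtractions can give nearly zero despite real damage.

It follows that each strain needs its own readout. In A/J, examine girdle support first, meaning stance on the forepaw pair or hindpaw pair alone, and four-paw support second. Compute each as 100 × time in that stance / analyzed time. Consider diagonal support, print position and regularity for BALB/c, and print position and hindpaw base of support for C57BL/6.

These choices are provisional, so test them two-sided against your shams, allowing for speed. Since different readouts share no scale, rank the parents on Basso open-field scores and use gait to corroborate each deficit.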